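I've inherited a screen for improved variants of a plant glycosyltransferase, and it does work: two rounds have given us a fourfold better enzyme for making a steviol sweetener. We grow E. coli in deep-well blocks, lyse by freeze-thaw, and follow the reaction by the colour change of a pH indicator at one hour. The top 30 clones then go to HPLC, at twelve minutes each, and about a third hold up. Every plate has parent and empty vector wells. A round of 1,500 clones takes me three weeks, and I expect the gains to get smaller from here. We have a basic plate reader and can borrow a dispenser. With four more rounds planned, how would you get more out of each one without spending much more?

I'd put the effort into precision, because with only a third of hits holding up, smaller gains will be easily lost in the noise. Run one whole plate of parent first to measure scatter and edge effects, aiming for a CV near 10%. Then make these changes, in order:

1. Measure initial rates. Read every minute for 10 to 15 minutes, since slopes remove differences in starting colour. Dilute the lysate as the enzyme improves to stay linear.
2. Retest before HPLC. Regrow the best 60 in triplicate and assay with and without acceptor, since UDP-glucose hydrolysis also releases acid. Send the best 10 to 15 to HPLC to confirm the right product.
3. Even out the lysates. Use autoinduction medium, add 0.5 mg/ml lysozyme and a little DNase to the freeze-thaw, and drain pellets well, because leftover medium buffers the signal. Start reactions with the dispenser.
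4. Score against the median of six parent wells scattered across each plate.
5. Recombine confirmed mutations, including earlier runners-up. Six mutations give 64 combinations, which about 200 clones will cover.

Keep substrate concentrations close to your intended process so that the gains carry over. I wouldn't go beyond 1,500 clones, and would trade a few plates for the retest. If a round comes up empty, switch to saturating residues around the acceptor pocket.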